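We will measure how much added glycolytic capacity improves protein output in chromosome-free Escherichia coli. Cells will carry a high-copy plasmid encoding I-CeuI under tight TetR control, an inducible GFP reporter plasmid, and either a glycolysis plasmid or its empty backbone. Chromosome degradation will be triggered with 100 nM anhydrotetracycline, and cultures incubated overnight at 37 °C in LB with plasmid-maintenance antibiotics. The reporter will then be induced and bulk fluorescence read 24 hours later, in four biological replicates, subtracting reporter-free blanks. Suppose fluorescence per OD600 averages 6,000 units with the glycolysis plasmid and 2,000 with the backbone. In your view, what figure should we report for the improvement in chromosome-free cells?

Nothing in this protocol removes cells that keep their chromosomes. I-CeuI cuts the seven ribosomal RNA operons and is very effective, but a large culture will usually contain some cells that escape through failed induction or an inactivated nuclease construct. Tight TetR control reduces selection for such mutants before induction, but cannot stop them growing afterwards. They also carry the plasmids, so the maintenance antibiotics spare them.

Rare escapers would hardly matter in a short assay. Here, however, they have a night plus 24 hours in LB, while chromosome-free cells cannot multiply. As a rough estimate, one escaper per million cells needs 20 doublings to match the starting population, or about ten hours at 30 minutes per doubling. Ordinary bacteria could therefore dominate before the reporter is even induced, contributing much of both the OD600 and the fluorescence. This does not cancel between groups, because the glycolysis plasmid can alter their growth and expression too, and reporter-free blanks do not subtract their GFP.

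You should report no figure for chromosome-free cells from these data. The threefold difference describes mixed cultures, probably dominated by escapers.

Repeat the experiment with an agent that kills growing cells and that your plasmids give no resistance to, such as D-cycloserine. Check colony counts at reporter induction and at readout, and use flow cytometry with a DNA stain to measure GFP specifically in cells lacking a chromosome.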